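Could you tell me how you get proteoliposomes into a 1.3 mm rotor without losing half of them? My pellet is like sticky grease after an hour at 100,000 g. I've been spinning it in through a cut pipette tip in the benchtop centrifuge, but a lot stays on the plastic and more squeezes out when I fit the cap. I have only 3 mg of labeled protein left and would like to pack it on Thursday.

I would make the pellet stiffer, then spin it in through a close-fitting funnel in small portions. You may also be overfilling. The rotor holds only about 2.5 to 3 µL, usually 1 to 1.5 mg of protein with its lipid, so start with a third of your stock.

1. Rehearse before Thursday with unlabeled proteoliposomes or plain liposomes, and weigh the empty rotor with its caps.
2. Pellet at 200,000 to 300,000 g for two to four hours, or overnight at 100,000 g, in a small tube rated for it. Wick off all free liquid. Wash out any sucrose or glycerol first, since dense buffer hinders pelleting.
3. Borrow an ultracentrifuge packing tool for 1.3 mm rotors if you can. Transfer the pellet by briefly spinning its tube inverted over the funnel, avoiding spatulas and pipettes.
4. Pack in a swinging bucket for 30 to 60 minutes at about 100,000 g, within the tool's rating. Remove the supernatant and top up as needed.
5. Clear enough depth for the cap and any sealing plug, using the depth gauge, and save the excess. The paste is incompressible, so anything in that space will squeeze out. Use the rubber seals if your rotor takes them.
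6. Clean the rim, cap under a magnifier and weigh. Spin up gradually, then reweigh to check for leaks.

Without a packing tool, use a short low-retention tip fitted snugly to the rotor, supported inside a microtube that will catch any escape. Load about 1 µL at a time and spin for five to ten minutes at 15,000 to 20,000 g. Afterwards, rinse all the plastic with buffer and repellet the washings, which recovers much of the loss.

If the pellet remains bulky, a few freeze-thaw cycles before repelleting often compact it, provided your protein tolerates freezing. Some greasiness is normal, so don't dry it out to make it easier to handle.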